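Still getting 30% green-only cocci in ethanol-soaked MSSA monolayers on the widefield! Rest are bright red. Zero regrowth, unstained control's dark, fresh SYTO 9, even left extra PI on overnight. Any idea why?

My best bet is dead cells that have lost their nucleic acids, leaving PI nothing to bind, even overnight. SYTO 9 can still stain their perimeter, and widefield blurs these rings into green dots.

This may not hold everywhere, so check for hollow green rings, ideally by structured illumination. Or image one field after DAPI, then PI, then SYTO 9: empty cells appear only at the last step. Count those as damaged.

Otherwise, SYTO 9 may be swamping weak PI. Stain a fresh killed coverslip with PI alone (30 µM, 15 minutes). Focus in transmitted light on an untouched field, capture red, and count missing cocci. Image a dual-stained coverslip the same way, red first.

- If they're all red only with PI alone, it's dye competition. Drop SYTO 9 from 5 µM to about 1 µM, and add it after the PI.
- If they're all red on both, it's the imaging. Bleaching PI can unmask green, and merges hide dim red. Turn the lamp down and score the raw red channel, using a Texas Red cube and a bandpass green filter.
- If 30% stay dark yet stain with DAPI, they're probably dead but poorly permeabilised. Try fresh 70% isopropanol for 30 to 60 minutes, or 80°C in buffer for 15 minutes.

Rinse off the alcohol with saline before staining, and keep the monolayer wet. Check new settings on live cells for false reds.

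If the greens persist, use SYTOX Green alone (it also misses empty cells), count totals in phase contrast, and back up survival claims with plating.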